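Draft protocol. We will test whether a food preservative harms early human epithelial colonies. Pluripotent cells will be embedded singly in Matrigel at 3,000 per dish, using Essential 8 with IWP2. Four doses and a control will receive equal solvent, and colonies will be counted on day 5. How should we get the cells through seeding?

Comments. Solvent toxicity would be the obvious objection, but every dish receives the same amount.

The challenge, however, comes on top of isolation in a stripped-down medium. Poorly supported subjects can make a treatment seem harsher than it is. Mouse pups separated and weaned early look stressed on recovery gel but nearly normal on moistened chow, possibly because the gel undernourishes them.

Here, marginal survival might exaggerate toxicity or leave too few colonies to compare. The customary Y-27632 can be insufficient in albumin-free Essential 8, whereas adding albumin can match CloneR. The reason is unproven, and reports conflict.

1. Seed with 1% serum albumin, 10 µM Y-27632 and 2 µM IWP2.
2. Check this first against Y-27632 alone and 10% CloneR, in triplicate.
3. After 24 hours, remove albumin from all dishes, retain both inhibitors, and begin dosing.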